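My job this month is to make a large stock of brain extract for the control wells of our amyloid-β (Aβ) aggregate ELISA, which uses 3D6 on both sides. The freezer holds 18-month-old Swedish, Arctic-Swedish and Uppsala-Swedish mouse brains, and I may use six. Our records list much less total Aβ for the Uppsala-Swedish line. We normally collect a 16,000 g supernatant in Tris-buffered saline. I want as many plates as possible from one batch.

My instinct is Arctic-Swedish, for its protofibrils and heavy load. But what will actually stay in my tube? That line and the Swedish line form dense plaques, whose cores should mostly pellet. Uppsala-Swedish Aβ aggregates rapidly into diffuse deposits, which the beads probably scatter into fragments too small to settle at 16,000 g. It could give me the most signal despite having less Aβ and fewer small oligomers, so it is my leading candidate. If we needed material soluble at 100,000 g, I would favour the other two.

The evidence for this reversal is narrow and the mechanism is unproven. I also have no fold difference to budget with, so I will pilot one hemisphere per line.

1. I will fix the preparation as bead homogenisation at 1:5 in Tris-buffered saline, followed by one hour at 16,000 g and 4 °C. Published rankings count only if their buffer, spin and antibodies are comparable.
2. I will record each supernatant's volume, split it and spin one part at 100,000 g. Both parts go on the ELISA in dilution series.
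3. From the two concentrations I will calculate the sedimentable share, 1 − C100/C16.
4. I will multiply each 16,000 g supernatant's volume by the dilution factor that reaches our control signal. The line with the largest product supplies the batch.
5. If its share is high, I am handling a suspension. I will keep the bead settings constant, skip any further clarification and mix while aliquoting. Then I will compare the first and last aliquots, and fresh with thawed extract. Long-term storage needs its own test.

The label should state the spin, so that nobody takes this for a stock of small oligomers. If we switch to mAb158, I will repeat the pilot, since it stains diffuse deposits poorly yet can recognise aggregates in extracts.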